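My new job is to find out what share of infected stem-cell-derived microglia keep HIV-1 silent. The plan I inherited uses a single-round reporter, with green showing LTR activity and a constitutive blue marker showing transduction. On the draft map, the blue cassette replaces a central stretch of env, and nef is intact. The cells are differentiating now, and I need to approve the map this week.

That site falls between the tat/rev coding exons, where a cassette can drain Tat and Rev and produce silence that I would blame on microglia. I will put it downstream of both second exons, give up Nef, and disable env with its own deletion. Findings vary between labs and may not carry over to microglia, so I will compare both layouts with the parent by transfection and RT-qPCR for tat/rev, normalized to gag. Higher inocula reduce apparent latency, so I will titrate each and compare green fractions among blue cells at equal total infection.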